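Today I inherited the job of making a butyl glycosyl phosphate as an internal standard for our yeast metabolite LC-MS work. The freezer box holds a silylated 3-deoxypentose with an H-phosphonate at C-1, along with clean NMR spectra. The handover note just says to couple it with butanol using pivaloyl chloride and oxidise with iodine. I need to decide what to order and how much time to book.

Above all, I must use 2,6-lutidine for the coupling and for dissolving the iodine. My habitual pyridine could push the activated phosphorus off this reactive anomeric carbon, wasting sugar as its N-glycosyl pyridinium salt, whereas lutidine is too crowded to attack easily.

I will use 4.5 equivalents each of butanol and pivaloyl chloride and book a day, with ³¹P NMR checks. Oxidation then takes 1.5 equivalents of iodine in 50:1 lutidine/water for an hour on ice. I am pencilling in 40%, pending a pilot, because this sugar is untried.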